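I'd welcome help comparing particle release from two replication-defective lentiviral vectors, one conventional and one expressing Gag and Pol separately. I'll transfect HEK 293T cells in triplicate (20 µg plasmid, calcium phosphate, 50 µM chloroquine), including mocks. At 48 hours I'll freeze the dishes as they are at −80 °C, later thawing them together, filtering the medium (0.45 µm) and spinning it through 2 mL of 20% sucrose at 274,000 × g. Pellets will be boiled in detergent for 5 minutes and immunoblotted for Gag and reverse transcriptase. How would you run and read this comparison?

The obvious reading is that Gag which passes a 0.45 µm filter and pellets through 20% sucrose represents released particles, so a stronger band means more release. Aggregates and debris can also pellet, but in clarified medium taken from intact cells they are usually a minor source of Gag.

Freezing the dishes as they are changes that. The cells will freeze and thaw in their medium without cryoprotectant, rupturing and spilling unreleased Gag into the sample. This includes assembly intermediates, Gag on membrane fragments and cell-associated particles. Much of it can pass the filter and cross the cushion at 274,000 × g. Since the cellular pool can rival or exceed the released pool, the contamination could be as large as your signal.

It also won't cancel between vectors. A construct that makes Gag well but releases it poorly retains more inside the cells, so lysis could hide the very defect you want to measure. Mocks contain no Gag and won't reveal this, and triplicates will simply reproduce it.

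I would collect the medium at 48 hours before freezing anything, clear it at about 500 × g for 5–10 minutes, and filter it. That filtrate can be stored at −80 °C. Wash and lyse each dish's cells separately. Then pellet equal volumes of medium and blot known proportions of pellet and lysate within the linear range, with a lysate loading control.

Calculate release as pellet Gag divided by pellet plus cellular Gag, correcting for the proportions loaded. Count both precursor and capsid bands, since the vectors may differ in processing. The ratio of reverse transcriptase to Gag in the pellet then indicates Pol incorporation.

As written, your protocol measures a mixture of released and cellular material. The pellets will report particle release only if the medium comes off the cells before freezing.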